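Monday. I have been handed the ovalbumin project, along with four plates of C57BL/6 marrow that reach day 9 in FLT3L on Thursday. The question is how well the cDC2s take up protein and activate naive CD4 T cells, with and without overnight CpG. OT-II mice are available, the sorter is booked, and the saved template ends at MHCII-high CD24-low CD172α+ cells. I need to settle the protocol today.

First, what will that template actually collect? Half or more could be CD115+ CX3CR1+ DC-lineage precursors, which take up plenty of protein but prime poorly. I could end up measuring uptake by one population and priming by another, then crediting both to cDC2s. Tightening MHCII or checking Zbtb46 won't help, because precursors express both. Nor can I rely on excluding monocytes, since these cells come from common DC progenitors and pre-cDCs.

So I need viability dye, CD11c, B220, MHCII, CD24, CD172α, CD115, CX3CR1 and CD83, with a channel free for ovalbumin. CD115 is labile, so I'll stain cold.

I'll gate live singlets, CD11c+ B220−, MHCII-high, then CD24-low CD172α+. Next comes the decisive plot, CD115 against CX3CR1, with boundaries from fluorescence-minus-one controls. Double negatives are my cDC2s, and double positives are my comparator. Only then will I split cDC2s into CD83+ mature and CD83− immature cells. Picking CD83− cells alone would enrich precursors.

For uptake, I'll give fluorescent ovalbumin for one hour at 37°C and at 4°C, and read each subset separately.

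For priming, I'll pulse the culture with 100 µg/mL ovalbumin for 30 minutes, wash, sort, and titrate each subset against 25,000 naive OT-II cells for three to five days. I should track survival too, as precursors fare badly in co-culture and that may partly explain weak priming.

CpG depletes precursors and increases mature cDC2s, so an apparent treatment effect could just be a changed mixture. I'll record subset frequencies in both arms. The rough figure of half comes from one laboratory, so I need my own numbers anyway.

I expect the cDC2s to prime strongly, form clusters with dendrites overnight, and take up only modest amounts of protein. A dim ovalbumin signal is no reason to reject the sort. Anything collected with the old template gets labelled "cDC2-gated cells".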